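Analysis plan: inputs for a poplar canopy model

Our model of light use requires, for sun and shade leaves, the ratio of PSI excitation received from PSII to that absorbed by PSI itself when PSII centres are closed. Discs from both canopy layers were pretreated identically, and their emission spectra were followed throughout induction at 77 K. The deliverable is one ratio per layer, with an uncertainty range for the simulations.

The required ratio is S/(1 − S), where S is the spillover fraction of PSI fluorescence at Fm. Treating all far-red light as PSI emission could overstate this input by half or more, because PSII contributes a slowly fading tail whose share grows again as PSI emission dies away.

1. Compute R = Fv/Fm at 690 nm and throughout 730–780 nm. Assign PSI detection to the bottom of each layer's trough. Expect roughly 750 nm, but verify it, since few species have been examined.

2. Estimate the residual PSII fraction, γ(λ) = (a + bλ)/Fm(λ), by adjusting a, b and RI until γ·R690 + (1 − γ)·RI best matches the far-red R values. RI represents PSI alone.

3. Confirm that the curve follows the trough, that RI is below all readings, and that 0 ≤ γ ≤ R/R690.

4. Evaluate S = (R/R690 − γ)/(1 − γ) in the selected channel and convert it to the ratio.

5. Rerun the simulations with γ spanning 0–0.20 and with a mildly curved tail. Label all inputs as 77 K estimates, which do not establish values at canopy temperatures.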